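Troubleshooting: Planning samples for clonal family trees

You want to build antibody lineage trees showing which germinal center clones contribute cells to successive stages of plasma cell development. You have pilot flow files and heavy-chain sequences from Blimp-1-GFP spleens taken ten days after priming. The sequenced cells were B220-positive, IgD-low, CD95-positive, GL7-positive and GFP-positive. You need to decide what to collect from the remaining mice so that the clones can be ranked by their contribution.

Add the GL7-low or negative, GFP-bright cells from the B220-positive, IgD-low, CD95-positive gate before ranking any clones. These cells are mutated and have apparently lost GL7 while raising Blimp-1, so trees built only from GL7-positive cells can undercount clones that are further along. Continue collecting GL7-positive dim and bright cells. Leave out GL7-negative dim cells, which would fill your data with largely germline sequences. Evidence for that exclusion is slight, so first sequence a few from each fraction and compare their mutations with background error in follicular B cells.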